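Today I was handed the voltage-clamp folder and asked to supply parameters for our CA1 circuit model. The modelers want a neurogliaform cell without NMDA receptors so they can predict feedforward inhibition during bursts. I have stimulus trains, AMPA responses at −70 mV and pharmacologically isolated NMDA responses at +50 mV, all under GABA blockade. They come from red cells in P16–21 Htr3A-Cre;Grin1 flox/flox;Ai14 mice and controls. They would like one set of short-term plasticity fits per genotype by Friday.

If I fit the mutant average, what cell am I describing? Red only tells me that the reporter recombined. With this driver I should expect about one cell in four to be null and one in two to keep a ratio above 1. My supposed knockout parameters would be pulled toward normal, and the circuit prediction would inherit that error. I can't rely on age, since escape is about as common now as at P6–11. Nor can I borrow confidence from Nkx2.1-Cre, which nearly eliminates the current using this allele.

So I'll first divide each cell's NMDA peak by its AMPA peak, checking that the stimuli match. The lowest control ratio becomes my boundary. Below it, I'll use absolute NMDA current to separate null cells from reduced ones, and fit the receptor-free model to the nulls alone.

Escapers get their own fit as my within-slice controls. If they also differ from wild type, I'll flag a possible network effect. Any simulation of the actual mouse needs a mixture, and I'll count its proportions myself because the expected ones are thinly supported.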